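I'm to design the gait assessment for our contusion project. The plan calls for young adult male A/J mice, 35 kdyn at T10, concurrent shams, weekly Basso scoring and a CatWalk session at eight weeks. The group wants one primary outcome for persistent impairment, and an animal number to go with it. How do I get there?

The obvious fear is that injured mice won't step well enough to leave prints, but at this mild force they should be walking by then.

I'm less comfortable that everything rests on one old inbred line being ordinary at something it was never selected for. Stocks come with baggage, and its effects get charged to the experiment. E. coli K-12 looks like a blank host for attaching foreign sugars to proteins, yet remnants of its own sugar pathway hinder the process, making a sound construct look poor.

What does my host bring, then? A/J mice walk oddly without any lesion, with a regularity index around 50% and abnormal print positions. Mild contusion hardly shifts either, probably because of that starting point. I could write off a perfectly good injury model while the mice were still impaired.

The lasting deficit in this strain shows in which paws bear the weight. I'll make girdle support primary, as the percentage of analysed time on just the two forepaws or just the two hindpaws, and keep four-paw support secondary. That ranking rests on limited evidence, so I'll pilot it at eight weeks, averaging at least three uninterrupted runs per mouse and checking it against speed and Basso scores. The pilot's girdle values then give me my group size: about 16 × (SD/difference)², for 80% power at a two-sided 0.05.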